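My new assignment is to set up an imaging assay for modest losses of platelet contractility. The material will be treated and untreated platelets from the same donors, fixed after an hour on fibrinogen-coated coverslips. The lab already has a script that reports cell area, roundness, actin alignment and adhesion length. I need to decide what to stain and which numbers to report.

What would actually change if myosin were only somewhat weaker? Probably none of the script's outputs, since a little motor activity suffices to assemble normal-looking cells. Those outputs will be my controls. The sensitive quantity is how tightly material is packed, which calls for three super-resolution readouts.

First, I need vinculin nanocluster area and density from STORM. I will group localisations inside adhesions by DBSCAN, initially with a 17 nm radius and 15 points, and divide each cluster's count by its area. Loosening should give bigger, less dense clusters, although counts are not molecules.

Second, I need actin bundling from phalloidin STED, calculated as a perpendicular profile's background-corrected integral divided by its full width at half maximum.

Third, I need the median intensity of uniformly thresholded myosin IIA clusters in STED. This and the bundling value should decrease.

All three depend on labelling, so a donor's conditions must be processed side by side and compared as pairs. These indicators are indirect and lightly tested. I will first try 3 µM blebbistatin against vehicle, with microposts confirming the force loss.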